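This method is for stimulating mouse bone marrow-derived macrophages to profile their cyclooxygenase (COX) and lipoxygenase (LOX) products by LC-MS/MS. In these cells, the usual trigger, calcium ionophore A23187 at 2.5 µM for 15 minutes, yields substantially less product overall than 1% Staphylococcus aureus-conditioned medium for 3 hours. Conditioned medium strongly raises most lipid mediators, including COX products and those classed as 5-, 12- and 15-LOX products, so a brief ionophore pulse understates what the cells can make.

Secreted bacterial factors may activate the cells in a more sustained way. Alternatively, products may simply accumulate over the twelvefold longer exposure, or the ionophore dose may be suboptimal.

When only one stimulus is possible, use conditioned medium at 1% v/v for 3 hours. One way to prepare and apply it follows.

1. Grow S. aureus strain 6850 under biosafety level 2 conditions in brain heart infusion broth for 18 hours at 37 °C with shaking. Centrifuge at 3,400 × g for 10 minutes and filter the supernatant at 0.22 µm.
2. Stimulate each well with 15 µL conditioned medium in 1.5 mL PBS containing 1 mM calcium chloride.
3. After 3 hours, mix the supernatant with 3 mL ice-cold methanol containing deuterated standards, and hold at −20 °C for over 2 hours.
4. Centrifuge at 1,200 × g for 10 minutes at 4 °C, add 8 mL water at pH 3.5 to the supernatant, and extract on C18.

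Keep to one batch of conditioned medium, give vehicle wells 1% uninoculated broth, and measure viability after stimulation. Include a cell-free blank to reveal any signal from the medium itself.

Results differ between labs, so check the ranking in your own cells as part of your first experiment. Split cells from at least three same-sex mice between 2.5 µM A23187 and 1% conditioned medium, each for 15 minutes and 3 hours, with matching controls. Switch to ionophore if its best yield of your target mediators above blank matches or beats the best from conditioned medium while leaving cells viable.

The ranking applies to C57BL/6J cells differentiated with M-CSF, then left unpolarised or polarised to M1 or M2 for 48 hours. With other macrophages or bacterial strains, run the same comparison before committing to a large experiment. Neither stimulus markedly raises platelet-activating factor in these mouse cells.

Ionophore does raise platelet-activating factor in human blood-derived macrophages, and it suits studies of rapid calcium-driven synthesis itself. For broad COX and LOX profiling in mouse bone marrow-derived macrophages, default to 1% conditioned medium for 3 hours.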